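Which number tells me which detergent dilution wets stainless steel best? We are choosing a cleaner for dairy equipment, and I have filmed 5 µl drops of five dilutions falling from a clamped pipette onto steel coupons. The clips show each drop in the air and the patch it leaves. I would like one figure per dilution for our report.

Best answer: Most people would divide patch diameter by airborne diameter. However, pipetted detergent can carry bubbles, especially when concentrated, which swell the airborne drop and can lower that ratio even as coverage improves.

Report mean wetted area A, measured at one fixed time after settling, with liquid volume V and height held constant. If you need a ratio, divide √(4A/π) by (6V/π)^(1/3), which is 2.12 mm here. Evidence for the bubble effect is thin and comes from leaf work, so check your clips for bubbles and oversized drops.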